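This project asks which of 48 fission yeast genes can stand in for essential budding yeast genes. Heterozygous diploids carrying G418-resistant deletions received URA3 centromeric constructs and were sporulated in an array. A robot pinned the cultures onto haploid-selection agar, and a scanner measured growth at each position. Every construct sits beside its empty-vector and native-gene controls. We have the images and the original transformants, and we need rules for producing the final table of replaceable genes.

The scan will serve as a first pass. Like hand plating, pinning reads rescue against background growth, which can conceal weakly rescued cells. Haploid selection can miss something like a third of true replacements, and it sometimes misses native genes. A good native control establishes only that strong rescue is detectable. We will therefore budget for tetrad dissection of at least half the genes.

1. We will accept growth clearly above empty vector once plasmid dependence is confirmed on 5-FOA.
2. We will dissect every negative or ambiguous construct with both controls, however well its native control grew. This step matters most. Spores will grow on nonselective medium for about a week, so that all four can be scored and slow colonies can appear.
3. We will count survivors, including very small ones. Empty vector should yield at most two per tetrad, while rescue yields some tetrads with three or four. Three suffice, because some spores receive no plasmid.
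4. We will replica-plate onto G418, uracil-free medium, and 5-FOA. A rescued deletion spore grows on the first two only.
5. We will begin with twenty tetrads and continue until about fifteen wild-type spores carry the plasmid, implying that a similar number of deletion spores received it.
6. We will call recurring rescue "complements", adding "partial" when colonies are consistently smaller than native-rescued ones. "Does not complement" requires adequate dissection, no rescued spores, and a rescuing native control. If that control fails in tetrads, or empty-vector deletion spores survive, the gene stays unresolved.

Pinning and dissection results will occupy separate columns. Even a tetrad negative may reflect expression, localization, or codon usage rather than different function.

The expected miss rate rests on little evidence, and findings vary between laboratories, so we will calculate our own. We will also dissect a few positives, since the false-positive rate is poorly known.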